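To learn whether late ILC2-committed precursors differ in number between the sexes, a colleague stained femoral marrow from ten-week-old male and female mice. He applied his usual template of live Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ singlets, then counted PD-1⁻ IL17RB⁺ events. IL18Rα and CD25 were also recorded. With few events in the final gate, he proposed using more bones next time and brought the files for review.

He should reanalyze these files before collecting more bones. His template requires α4β7, which is abundant on uncommitted progenitors but drops as IL17RB comes on. He has counted only the brightest edge of his target population, so an apparent sex difference could reflect integrin staining instead of cell number.

The fix is to delete that gate. From live Lin⁻ CD127⁺ CD135⁻ singlets, he should take ST2⁻ IL18Rα⁺ cells and count those that are PD-1⁻ IL17RB⁺, placing boundaries with fluorescence-minus-one controls. Requiring IL18Rα is appropriate because it disappears only after ST2 is expressed. ST2 should remain the exclusion marker, since some ILC2s lack CD25.

The share lost to an α4β7 gate is not well established, so no standard factor can correct his old counts. He can measure the loss in each mouse by applying the old boundary to the newly defined population.

The staging itself has limited support. As a check, sorted cells should yield mostly CD25⁺ ICOS-high progeny after five days on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF.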